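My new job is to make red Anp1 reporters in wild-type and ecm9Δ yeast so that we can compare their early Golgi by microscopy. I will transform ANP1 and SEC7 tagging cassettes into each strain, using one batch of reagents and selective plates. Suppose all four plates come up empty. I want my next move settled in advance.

I should troubleshoot the transformation in the ordinary way. The special difficulty with Anp1, known only from unsuccessful strain building, appears in ecm9Δ while wild type accepts the same bulky tag. It would come to mind if that one combination failed and the others worked.

Here wild type would have yielded nothing either, and neither would SEC7, which tolerates tagging in the mutant. That pattern singles out neither marker nor mutation. I will check the cassettes, selection plates, reagents and cell competence, include a known good plasmid, and repeat with the same markers.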